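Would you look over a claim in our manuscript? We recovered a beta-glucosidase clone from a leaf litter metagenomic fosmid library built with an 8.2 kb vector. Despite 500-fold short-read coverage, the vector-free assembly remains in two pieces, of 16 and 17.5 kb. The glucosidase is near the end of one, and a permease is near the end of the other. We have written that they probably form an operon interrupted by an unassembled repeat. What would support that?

You need sequence connecting those ends without passing through vector. They may instead border a backbone in a circle carrying two independent inserts and two full vector copies. Short reads collapse the copies, so removing vector makes that construct resemble a broken single insert. It would total 49.9 kb, within the roughly 38 to 52 kb packaging range, so your normal insert length offers no protection.

Start by counting vector-adjoining contig ends in the original reads. Two suggest one insert, whereas four suggest two inserts or mixed clones. Treat this as a preliminary check.

Next, restreak the clone and assemble its complete circle from long reads, retaining vector. Each backbone must be spanned into unique DNA at both ends. Confirm using an enzyme that cuts once per backbone and nowhere else, expecting one fragment or two that sum to the assembled size.

If there are two inserts, drop the operon claim, assign their taxonomy separately, and inspect both edge genes for truncation. Until you know, write that the contigs could be one insert or independently cloned fragments, and that their linkage is undetermined.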